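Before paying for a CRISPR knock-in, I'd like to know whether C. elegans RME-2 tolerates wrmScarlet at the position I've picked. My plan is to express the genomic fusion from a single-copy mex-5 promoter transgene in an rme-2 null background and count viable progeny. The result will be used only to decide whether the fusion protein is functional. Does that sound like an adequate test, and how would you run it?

Compare viable brood sizes of the null mutant, the null carrying your transgene, and wild type, all grown together. That comparison answers your question.

Confirm the genotypes, then place L4 hermaphrodites on individual plates at one temperature. Transfer them daily until laying ends, and count eggs and surviving progeny with the plate labels coded. Substantial recovery toward wild type is good evidence that the fusion works. If recovery is poor, check that the transgene is expressed in oocytes before blaming the tag.

A mex-5-driven genomic rme-2 transgene can also give intestinal signal. That becomes a problem when someone uses rescue to argue that the protein acts in the germline alone, and they then need untagged gut controls and perhaps a new construct. You are asking only whether the protein functions. The fusion is the null animal's sole source of RME-2, so rescue demonstrates activity whether or not some is also in the gut, and however it got there.

Use the construct as designed, and order the knock-in if it rescues.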